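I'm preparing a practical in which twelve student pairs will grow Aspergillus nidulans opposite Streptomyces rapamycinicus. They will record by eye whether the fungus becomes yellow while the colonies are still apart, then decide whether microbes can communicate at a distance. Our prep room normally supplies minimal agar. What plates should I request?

Ordinary minimal plates produce dense fungal growth, in which the induced yellow seems much harder to see, so your class could miss a real signal. Request nutrient-free agar containing only 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre, where thin mycelium colours plainly before contact. Grow each organism on its own 15 mm plug, using Aspergillus minimal agar for the fungus and M79 agar opposite for the bacterium. Incubate at 30°C for seven days, and have students compare the facing edge with a fungus-only plate.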